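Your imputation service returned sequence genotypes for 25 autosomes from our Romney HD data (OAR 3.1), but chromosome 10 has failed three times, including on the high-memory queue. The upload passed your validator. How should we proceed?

My best bet is 70 to 74 Mb. On OAR 3.1, this stretch has dense sequence variants and few HD markers, and it can make FImpute abort the whole chromosome. With the larger chromosomes finishing, memory is unlikely to be the cause.

Quoting the three job IDs, ask support for the log, the program used (others may behave differently) and a rerun with that interval removed from the reference, your genotypes and the map, with markers renumbered. Report it as untested.

If that fails, look for other problems that format validation misses. Check REF alleles against OAR 3.1 with bcftools norm --check-ref w, remove duplicates and unresolved mismatches, and count HD markers and sequence variants per megabase. Sparse stretches need wider or merged chunks. A damaged reference file, index or genetic map is also possible.

To separate these, have support run a known good dataset on the trimmed chromosome. If that also fails, the fault is with the service. If it passes, run your data in 20 Mb windows with 2 to 3 Mb overlaps to locate the trouble.

Should one window keep failing, request Beagle or Eagle plus Minimac3 against the same reference, and record the change because quality scores differ between programs. Filter on those scores, as 70 to 74 Mb imputes badly even when a run finishes. Meanwhile, carry on with the other 25 autosomes, which need repeating only if you uncover a general allele coding error.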